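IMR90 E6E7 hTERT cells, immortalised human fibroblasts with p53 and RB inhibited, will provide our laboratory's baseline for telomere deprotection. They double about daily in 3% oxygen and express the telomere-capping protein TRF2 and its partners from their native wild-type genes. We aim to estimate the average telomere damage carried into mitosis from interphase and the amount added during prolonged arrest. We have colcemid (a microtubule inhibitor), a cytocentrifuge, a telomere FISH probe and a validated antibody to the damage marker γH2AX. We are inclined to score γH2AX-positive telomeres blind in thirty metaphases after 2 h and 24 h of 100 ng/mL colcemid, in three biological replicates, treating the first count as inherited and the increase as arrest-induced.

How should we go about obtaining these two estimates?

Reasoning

The cells you collect after 2 h of colcemid will have spent anywhere from minutes to a little over two hours in mitosis, so the first question is whether arrest has already added to their count. Mitotic deprotection develops over several hours when TRF2 and its partners are normal, as yours are. Any early contribution should therefore be small, making this a reasonable measure of damage carried in from interphase.

By 24 h, a culture that doubles daily will have fed cells into mitosis throughout the treatment. Your spreads will include recent arrivals and long-arrested cells, while some of the earliest will have died or slipped out. That would matter for a rate per hour, or for damage after exactly 24 h in mitosis, but you want the average added in the arrested population, which is what this samples. Cells that slip out would need roughly another cycle to return, so few could be counted in a second mitosis.

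Later arrivals also spend part of interphase in colcemid, which could undermine the subtraction if they brought extra damage with them. However, colcemid acts on tubulin rather than DNA, telomerase maintains these telomeres, and low oxygen limits oxidative damage. With p53 and RB inhibited, there is also little reason for checkpoints to select very different entrants at the two times.

As for precision, thirty metaphases in each of three replicates gives ninety per condition. Even if the standard deviation were five positive telomeres per cell at both times, sampling error on the difference would be about 0.75, small enough to resolve a rise of several, with your replicates showing the variation between cultures.

I am fairly confident that your design will give both estimates, so proceed as you intended. Cytocentrifuge the cells, stain for γH2AX with telomere FISH and score blind, taking the 2 h mean as inherited damage and the increase at 24 h, averaged across replicates, as arrest-induced.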